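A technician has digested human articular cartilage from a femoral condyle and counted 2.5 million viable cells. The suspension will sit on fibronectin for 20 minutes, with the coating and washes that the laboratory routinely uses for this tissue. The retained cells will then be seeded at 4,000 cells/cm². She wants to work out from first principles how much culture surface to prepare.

Each of N viable cells either stays on the coating or leaves in the liquid. If the average probability of staying is p, the expected attached count is pN. Seeding at density d therefore takes an area A = pN/d.

Everything depends on choosing p for the right tissue. The customary 0.10 can fail with fresh human nasal septum, where around half the cells may bind. That broad fraction resembles unattached and unsorted cells in growth and stem cell markers after culture, with no demonstrated matrix gain over unsorted cells. Conflicting collagen and multipotency findings then call for comparing all three.

These cells, however, came from a femoral condyle. The customary value describes articular cartilage, so it applies here:

A = 0.10 × 2,500,000 / 4,000 = 62.5 cm².

She should prepare one T75 for about 250,000 cells and proceed normally.

The same bookkeeping gives her routine check, which is worthwhile because attachment differs between laboratories. If the supernatant and washes contain U cells, then p is approximately (N − U)/N. Handling losses push this estimate upwards, so she should also count a few microscope fields.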